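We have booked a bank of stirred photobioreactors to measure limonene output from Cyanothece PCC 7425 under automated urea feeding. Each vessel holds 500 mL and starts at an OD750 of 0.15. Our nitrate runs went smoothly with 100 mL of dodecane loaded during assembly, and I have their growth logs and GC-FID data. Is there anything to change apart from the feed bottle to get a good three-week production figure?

Yes, put the dodecane in a sterile addition bottle and pump it in at about 72 hours. Your smooth runs establish tolerance only on nitrate. On urea, this strain is sensitive to the solvent while dilute, and the resulting loss of growth can cost more limonene than three days of venting from a sparse culture.

Use the first booking to compare preloaded, day-three and solvent-free vessels, with three replicates of each. Deliver 1 mM urea initially and about every fourth day, and give nitrate controls 2 mM on the same schedule. Keep the layer in place after addition.

Normalize each growth curve to the solvent-free curve for its medium. Should day-three addition still slow the cells, postpone it further or raise the inoculum. Settle on the schedule with the highest recovery, calculated as limonene in the remaining layer plus that in all earlier samples, divided by 0.5 L.

The comparison matters because the timing is only lightly tested, and your stirring and gas flow may alter both solvent contact and evaporation.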